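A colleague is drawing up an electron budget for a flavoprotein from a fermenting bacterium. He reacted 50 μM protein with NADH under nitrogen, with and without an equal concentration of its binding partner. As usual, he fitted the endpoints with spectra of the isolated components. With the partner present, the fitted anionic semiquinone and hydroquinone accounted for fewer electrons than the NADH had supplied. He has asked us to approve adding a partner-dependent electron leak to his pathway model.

The leak is premature, because the missing electrons may be sitting in uncounted semiquinone. A partner can favor radical formation while lowering the radical's absorbance, which isolated-component references cannot capture. At a difference coefficient of 6 mM⁻¹ cm⁻¹ over 1 cm, every 0.006 absorbance lost removes about 1 μM from his count.

He should titrate the flavoprotein anaerobically with dithionite to its 377 nm maximum, add partner at working concentrations without more reductant, and compare against the dilution-corrected sum of the separate spectra. A prompt decrease suggests binding if the partner remains unreduced and electron paramagnetic resonance (EPR) shows no radical loss. The precedent is only one protein pair, so he needs his own test.

Above all, he should quantify matched frozen endpoints, with and without partner, by EPR. Double integrals must be calibrated against known spin concentrations under identical, nonsaturating conditions, allowing for resting-protein signals.

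He can then refit with corrected references and the measured radical, and recalculate: missing electrons = 2 × NADH consumed − semiquinone − 2 × hydroquinone − electrons held by partner. Only a remainder beyond experimental error would support a leak.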